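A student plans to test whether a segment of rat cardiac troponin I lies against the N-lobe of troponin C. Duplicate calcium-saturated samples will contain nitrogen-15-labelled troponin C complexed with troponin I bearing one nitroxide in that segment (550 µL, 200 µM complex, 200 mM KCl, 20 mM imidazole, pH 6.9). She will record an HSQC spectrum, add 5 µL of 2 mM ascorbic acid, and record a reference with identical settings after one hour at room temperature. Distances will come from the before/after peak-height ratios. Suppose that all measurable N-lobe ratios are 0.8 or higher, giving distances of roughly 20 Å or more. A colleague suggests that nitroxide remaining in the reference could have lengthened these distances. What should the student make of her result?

The ratios measure distance only if the reference is fully reduced. Each sample contains 110 nmol of nitroxide (550 µL × 200 µM) but receives just 10 nmol of ascorbate. Even at two electrons per ascorbate, over 80% of the label remains paramagnetic, however long she waits. Both spectra are therefore broadened similarly, pushing ratios towards one, while the closest residues may be unmeasurable in both. Duplicates share this error.

The colleague is right, and these distances cannot exclude contact with the N-lobe. She should add several equivalents of fresh, neutralised ascorbate, such as 5 µL of 100 mM, and recalculate using a new reference recorded once the peaks stop growing.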